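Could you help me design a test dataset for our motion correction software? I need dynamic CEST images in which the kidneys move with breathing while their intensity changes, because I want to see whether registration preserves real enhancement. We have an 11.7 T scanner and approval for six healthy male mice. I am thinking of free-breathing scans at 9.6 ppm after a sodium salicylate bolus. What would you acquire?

Your test depends most on having a substantial intensity change. If the kidneys barely enhance, an algorithm can appear to cope with changing contrast simply because it was never challenged. I would therefore use aspirin DL-lysine for the bolus. In mice like yours, at your field and the dose below, it delivers about triple the renal contrast of equimolar sodium salicylate. Aspirin does have to become salicylate before it shows up, but the curve nevertheless rises sooner and reaches its maximum in the same 30–40 minute window.

First, check that your approval covers the formulation and dose. You will give 100 µL of a 300 mM solution intravenously, equivalent to around 240 mg/kg of aspirin. That is a lot, and we do not yet know how well mice handle it, so include toxicity monitoring.

Second, choose a slice containing both kidneys and some back muscle. Record the breathing trace, an unsaturated image and a run of baseline pairs before injecting.

Third, inject and keep alternating between +9.6 and −9.6 ppm, for a series lasting about 70 minutes. Use 3 seconds of saturation at 6 µT for every image, and save all raw frames.

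Fourth, process one copy with motion correction and one without. In each, compute the negative-offset image minus the positive-offset image, divided by the unsaturated image, and subtract the baseline average.

Fifth, smooth the curves over about 20 images and confirm a distinct kidney peak at the expected time, alongside flat muscle. Register the frames and score their alignment before smoothing, since averaging blurs brief events.

Finally, look for steadier kidney edges and less frame-to-frame scatter without loss of the slow enhancement. Scan one mouse with aspirin DL-lysine first, and if it tolerates the dose and passes the kidney and muscle check, acquire the other five the same way.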